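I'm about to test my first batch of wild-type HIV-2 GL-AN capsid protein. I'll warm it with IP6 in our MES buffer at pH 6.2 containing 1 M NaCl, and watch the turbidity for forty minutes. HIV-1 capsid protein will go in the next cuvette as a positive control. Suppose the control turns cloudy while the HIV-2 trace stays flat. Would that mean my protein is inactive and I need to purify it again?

No, good GL-AN protein would be expected to give that flat trace. Its assembly depends on the anion: with IP6 present, it gets going in seconds to minutes in roughly 1 M glutamate, but does little or nothing in the same concentration of NaCl. Your control would show only that the buffer suits HIV-1.

Give the batch a fair test at 200 µM in 50 mM potassium HEPES, pH 7.0, with 1 M potassium glutamate and 1 mM IP6. After an hour at 37 °C, look for cones and tubes with some spheres. Keeping your pH of 6.2 would give mostly spheres.

Outcomes vary from lab to lab, so also run that recipe with three replacement salts: 1 M sodium glutamate, 1 M NaCl and 3 M NaCl. Read them at 350 nm and examine them by electron microscopy, because cloudiness could be aggregation.

Ordered particles in any tube show that the batch can assemble. If all are empty, suspect either the preparation or a recipe that doesn't transfer to your hands. Keep the batch and run this comparison before you repurify.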